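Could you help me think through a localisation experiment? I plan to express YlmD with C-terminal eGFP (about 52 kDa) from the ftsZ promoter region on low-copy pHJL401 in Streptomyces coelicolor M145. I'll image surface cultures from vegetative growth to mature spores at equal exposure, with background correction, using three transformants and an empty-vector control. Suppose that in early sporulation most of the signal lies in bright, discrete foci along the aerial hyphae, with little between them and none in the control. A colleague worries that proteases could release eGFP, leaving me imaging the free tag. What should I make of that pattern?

Suppose our colleague is right, and let's sketch what we would see. Streptomyces makes plenty of proteases, and the compact eGFP barrel can survive when its partner is cut away, so cleavage is a reasonable thought. But released eGFP is a soluble protein of about 27 kDa with no targeting signal. It would spread through the cytoplasm and give us an even glow along the hyphae, or fill whole compartments once septa close.

Now we draw the actual pattern beside that: bright, discrete foci with little between them. For cleavage to explain the image, free eGFP would have to supply most of the signal and also gather into spots, which it has no good means of doing. The dim spaces between foci put a limit on how much free tag is present. Some cleavage could add a faint background, but it would weaken the contrast. The empty-vector control, at equal exposure, also makes autofluorescence an unlikely source.

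We should separately ask whether the fusion could cluster because we have added a tag and extra gene copies, driven by a promoter region that is strongly active during sporulation. The low-copy vector reduces that risk without removing it. Nothing described specifically suggests aggregation, so this mainly limits how far we extend the finding to native YlmD. Showing that the fusion is functional, and that it behaves similarly at native expression, would support that further step.

We can read the pattern as YlmD-eGFP concentrating in foci in early sporulating aerial hyphae, and free tag is not a credible explanation for it. An anti-GFP blot showing a band near 52 kDa would document the intact fusion, but even some 27 kDa product would not overturn the reading. To call these foci division sites, we would need to colocalise them with FtsZ or septa.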